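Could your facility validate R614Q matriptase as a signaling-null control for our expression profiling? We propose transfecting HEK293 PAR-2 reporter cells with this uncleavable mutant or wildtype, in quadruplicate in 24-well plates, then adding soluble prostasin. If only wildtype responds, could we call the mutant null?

Your test presents a partner outside its usual setting, and a negative can then mean merely that some supporting contact is missing. Certain antibody fragments, for example, seem not to bind their receptor on cells until a particular drug occupies it. Your missing support is probably prostasin's attachment to the membrane, and you could end up adopting a functional protein as your null.

R614Q is unresponsive to soluble prostasin, but gives approximately wildtype signaling with coexpressed active, anchored prostasin, so that result wouldn't justify the label. Please send full-length prostasin plasmid instead. We'll cotransfect 100 ng with 100 ng each of matriptase, HAI-1 and PAR-2, using inactive S238A prostasin for comparison. For your null, send catalytically dead S805A matriptase, which should stay near background even then.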